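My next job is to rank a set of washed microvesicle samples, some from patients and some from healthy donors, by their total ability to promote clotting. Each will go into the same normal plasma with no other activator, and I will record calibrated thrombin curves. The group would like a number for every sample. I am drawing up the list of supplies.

Antibodies that block tissue factor pathway inhibitor go first on my list. Skipping corn trypsin inhibitor and phospholipid still leaves that brake working, so weak samples would give irreproducible curves that never finish. Next come low-contact-activation citrate tubes for collecting the plasma, because the blank must stay flat with the brake removed. I will pretreat all plasma, including the calibrators' share, for 15 minutes at 37°C, titrating from 100 µg/mL antibody. When healthy-donor curves finish and treated blanks stay flat over 90 minutes, I can rank by peak thrombin.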